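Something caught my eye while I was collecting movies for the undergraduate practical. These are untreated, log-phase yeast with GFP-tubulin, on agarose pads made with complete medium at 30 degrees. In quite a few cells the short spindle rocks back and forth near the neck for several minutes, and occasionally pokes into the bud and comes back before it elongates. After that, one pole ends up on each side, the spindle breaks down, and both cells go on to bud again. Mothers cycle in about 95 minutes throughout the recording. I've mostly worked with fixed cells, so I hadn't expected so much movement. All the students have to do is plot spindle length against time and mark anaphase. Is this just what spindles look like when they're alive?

Yes, that is what healthy budding yeast spindles look like. Before anaphase, cytoplasmic microtubules grow from the spindle poles, shrink, and make transient contacts with the cortex. The Kar9 and Myo2 pathway guides them along actin cables towards the bud, and cortical dynein pulls on them, so the short spindle rocks around the neck and sometimes dips into the bud and back. Fixed cells give you just one frame of that. Your cells also deliver a pole to each side, rebud and hold a steady 95 minute cycle, so the movies are good to use.

For the plots, have the students measure from pole to pole, which separates length from position. They should see a plateau or slow rise at about 1.5 to 2 microns, then rapid elongation over a few minutes, followed by a slower phase reaching roughly 6 to 10 microns before breakdown. Anaphase usually takes around 15 to 25 minutes altogether.

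Ask them to mark anaphase at the first frame of sustained elongation, and tell them that a short spindle entering the bud doesn't count. A rocking spindle also tilts out of the image plane and briefly looks shorter, which explains small dips in the trace. It's worth showing one of the lively cells in your introduction, since they will probably be expecting a stationary spindle too.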